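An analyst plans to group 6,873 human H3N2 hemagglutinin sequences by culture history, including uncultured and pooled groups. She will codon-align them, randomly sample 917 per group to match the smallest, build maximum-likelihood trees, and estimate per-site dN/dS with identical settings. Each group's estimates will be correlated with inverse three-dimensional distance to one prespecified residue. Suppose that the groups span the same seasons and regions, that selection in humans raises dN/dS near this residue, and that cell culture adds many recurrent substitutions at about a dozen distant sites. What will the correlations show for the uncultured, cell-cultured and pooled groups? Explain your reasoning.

The uncultured group should show the strongest positive correlation, because dN/dS rises near the reference residue. Culture adds high values at distant sites, weakening that correlation and possibly erasing or reversing it. The pooled group inherits some of these substitutions.

Could a single random draw create this pattern by chance? Redrawing would shift the coefficients somewhat, but 917 sequences from matched seasons and regions is a large sample, and substitutions that recur many times will appear in virtually any draw. Sampling noise could reorder two close values, but is unlikely to rival that systematic effect.

The expected ordering therefore holds: uncultured highest, cell-cultured lowest, and pooled between them according to its share of cultured sequences.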